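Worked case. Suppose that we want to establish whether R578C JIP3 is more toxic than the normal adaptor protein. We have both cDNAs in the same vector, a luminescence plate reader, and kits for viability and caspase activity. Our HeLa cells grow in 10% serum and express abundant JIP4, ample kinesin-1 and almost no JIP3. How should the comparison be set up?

The background is empty of one protein, but not of its function. Where a host carries a redundant relative, anything introduced adds to an existing supply, and the sum may exceed what the cell can bear.

That is probably why wild-type JIP3 causes apoptosis in HeLa cells, which are well stocked with its paralog JIP4, although pairing between the two proteins may also matter. R578C causes apoptosis too, so a direct comparison makes it look no worse than normal.

To expose the variant's toxicity, compare the constructs with and without JIP4 knockdown. Plate at about 70% confluence, and next day transfect 7.5 nM control or JIP4 siRNA with RNAiMAX. After 24 hours, give each group empty vector, wild type or R578C at 1 µg/mL with Lipofectamine 2000. Leave overnight, allow 24 hours of recovery, and run both assays. Blot parallel wells for JIP4 depletion and equal JIP3 expression, and adjust the knockdown if vector cells suffer. Express every reading relative to vector with the same siRNA. Expect knockdown to abolish wild-type toxicity and leave that of R578C, which supports a toxic gain of function, since a merely inactive variant would resemble vector.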